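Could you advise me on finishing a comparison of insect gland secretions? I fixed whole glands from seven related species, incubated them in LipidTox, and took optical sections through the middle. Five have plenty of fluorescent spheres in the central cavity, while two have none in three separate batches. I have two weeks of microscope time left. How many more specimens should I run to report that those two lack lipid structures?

Spend that time on opened glands. Some species have a wall that keeps dye out after fixation, so extra intact specimens could simply reproduce a false negative. Your five positives vouch only for the reagents and microscope. For now, call the other two unknown.

First, nick their fixed glands with a fine needle and give them an hour in LipidTox diluted 1:50 in PBS. Treat a positive species likewise to make sure its spheres survive. Look close to the nick, using transmitted light to verify that the secretion has not drained away. Do not substitute detergent, which may remove lipid.

Next, look for spheres by differential interference contrast, ideally in fresh tissue. Then try LysoTracker Deep Red on more nicked glands, at 1:100 for an hour. It checks for dye-specific failure but cannot prove that something is lipid.

If LipidTox now reveals luminal spheres, score them present. If both dyes are negative and you see no comparable spheres, write "no detectable neutral lipid structures." If the methods disagree, keep unknown. Report each observation.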